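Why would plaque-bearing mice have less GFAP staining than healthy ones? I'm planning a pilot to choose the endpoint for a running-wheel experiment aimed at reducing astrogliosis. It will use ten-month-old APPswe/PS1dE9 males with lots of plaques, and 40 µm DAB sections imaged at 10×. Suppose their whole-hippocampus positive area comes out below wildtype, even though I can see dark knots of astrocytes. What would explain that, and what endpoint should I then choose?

Overall coverage can fall in these mice while coverage by large clusters rises. The total adds your knots to everything else, so a shortfall in the remaining signal can outweigh them.

The reason for that shortfall is unsettled. Astrocytes may gain GFAP beside plaques and lose it farther away, but chance or processing could also leave the wildtype sections more strongly stained. Results are mixed across labs, and APP/PS1 totals more commonly rise, so use the pilot to check your own colony.

Stain the genotypes together and analyse them blind. Measure percentage area at one fixed threshold, then strip objects under 1400 µm² from the same mask and measure again. Get both numbers per mouse for the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. See whether the directions survive three nearby thresholds and cutoffs of 700, 1400 and 2800 µm², and co-stain for amyloid before attributing the knots to plaques.

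If only clustered coverage is consistently elevated, make it your endpoint for focal astrogliosis and report the total alongside it.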